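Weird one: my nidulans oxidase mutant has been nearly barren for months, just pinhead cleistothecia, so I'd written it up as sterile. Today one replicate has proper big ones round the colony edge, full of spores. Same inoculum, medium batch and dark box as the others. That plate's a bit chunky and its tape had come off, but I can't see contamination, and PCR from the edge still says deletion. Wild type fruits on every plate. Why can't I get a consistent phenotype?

My bet is that your mutant is conditionally fertile and, if chunky means a deeper pour, needed both the deep agar and the lost tape. Sealing normally encourages nidulans to fruit, but hmbB deletion strains make tiny, nearly barren cleistothecia on taped or ordinary unsealed plates, and a few full-sized ones at the colony edge on deep, unsealed plates. The small, vented air space probably gives intermediate oxygen restriction. Wild type fruits either way, so it won't reveal the problem. Your mutant may behave similarly, but that needs checking.

Test both together with measured 25 and 40 to 45 mL pours in 9 cm dishes, each taped or never taped, using three plates per combination for mutant and wild type. Keep the inoculum and darkness the same, and make sure the box is humid but not airtight. Add a set untaped after two or three days to mimic your accident. Score cleistothecium size and ascospore yield at two, four and six weeks on separate plates, recording edge and centre separately. Plate the ascospores too, since viability can fall as numbers rise. If only deep, untaped plates work, standardise both. If fertility follows the tape alone, gas exchange or drying is responsible. If it follows depth alone, standardise the pour and try increasing any supplements.

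Today, photograph that plate, measure its agar depth, and save conidia and several cleaned cleistothecia from the fertile edge. Less likely explanations are a suppressor, which would usually form a sector, or stray wild type, which wouldn't look like contamination. A deletion band excludes neither, so PCR for the wild-type gene too, and retest single-spore isolates under your usual taped conditions. If they go barren again, it was the environment. If they stay fertile and lack the gene, backcross to look for a suppressor.

I'd hold off on calling it sterile, and write that cleistothecia arrest on sealed plates, giving the agar volume and age. If the rescue is reproducible, confirm with a complemented strain or independent deletion, because that would be a useful clue to what the oxidase does.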